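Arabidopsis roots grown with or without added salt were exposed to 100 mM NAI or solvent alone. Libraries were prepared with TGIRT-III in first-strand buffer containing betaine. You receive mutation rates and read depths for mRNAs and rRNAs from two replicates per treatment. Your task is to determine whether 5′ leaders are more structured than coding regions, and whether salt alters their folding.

**Question 1. Why might normalizing all nucleotides together and comparing regional averages give the wrong answer?**

It assumes that a low value means much the same thing at every base. Under NAI probing with TGIRT-III, adenine may gain the fewest mutations, even though other SHAPE protocols give it a strong signal. Whichever region contains more adenine could then appear more structured through composition alone. Adenine might be modified less, or its adducts might be inefficiently converted to mutations. Its strong NAI signal in stop-based assays hints at the latter, but these data cannot decide.

**Question 2. How do you establish whether these libraries are affected?**

Use only positions with 1,000 or more reads in both the treated sample and its control. Define the increase as treated rate minus control rate. Ahead of normalization, plot the cumulative distributions of both rates for every base, with and without salt. Express adenine's mean increase as a fraction of the other bases' mean increase, and confirm it in both replicates.

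Then make the crucial comparison at accessible, unpaired sites in the known rRNA structure. If adenine lags even there, suspect the assay. You need this local check because the ranking comes from a single protocol and supplies no general size for the deficit.

**Question 3. How should you then answer the biological questions?**

Where adenine is weak but still discriminates paired from unpaired rRNA sites, consider a separate normalization for each base. Where it does not discriminate, withhold its folding constraints, as rescaling would inflate noise. These remedies are untested, so accept one only if it improves the match to the reference structure.

Compare leaders and coding regions in 50-nucleotide windows, and repeat using only C, G and U. A difference that disappears may reflect adenine content. For salt effects, calculate log2(salt reactivity / no-salt reactivity) at matched positions with positive values, smooth over 10 nucleotides, and interpret regions rather than individual bases.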